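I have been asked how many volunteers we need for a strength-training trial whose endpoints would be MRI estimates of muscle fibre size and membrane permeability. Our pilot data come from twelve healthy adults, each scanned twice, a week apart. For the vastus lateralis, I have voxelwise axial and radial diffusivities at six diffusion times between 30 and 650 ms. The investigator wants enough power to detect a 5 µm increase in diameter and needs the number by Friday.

A power calculation needs the scan-to-scan scatter on the same scale as that 5 µm target, so I have to settle the fitting first.

I'll use the random permeable barrier model, where diameter is 2√(D0·τ)/ζ and permeability is √(D0/(4τ)). Here D0 is free diffusivity, τ is the membrane time scale and ζ is membrane density. Unconstrained voxel fits are noisy, but simply setting D0 to axial diffusivity probably overshoots by about a tenth. That shrinks diameters and inflates permeability, and bounding τ leaves most of the diameter error in place. My sample size would inherit the distorted scale.

So I need to work in this order:

1. Fit all three parameters freely to each scan's muscle-averaged radial curve.
2. Divide D0 by mean axial diffusivity beyond 50 ms, expecting about 0.9, with D0 near 1.6 µm²/ms. That expectation is unconfirmed by histology, so our own ratio takes priority.
3. Fix each scan's D0 at the cohort ratio times its axial mean.
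4. Restrict τ around the regional values, probably to 350–750 ms.
5. Search 100 random dictionaries of 1,000 curves per voxel, with ζ spanning 0.1–3 and independent noise matched to the pilot, and keep the median best match.
6. Repeat with D0 10% higher and lower. A pile of τ values at the floor suggests too high a D0, and one at the ceiling suggests the reverse.

Excellent repeatability could fool me, since a fit that merely echoes its dictionary would repeat nicely and look realistic. I'll check the histograms against random parameter draws and the diameters against the free regional fits.

Only then will I calculate the sample size from between-visit diameter differences, quoting its range across the D0 settings. I'll recommend dropping permeability as an endpoint. At a D0 of 1.6 µm²/ms, those bounds confine it to 23–34 µm/s whatever training does.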